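## Exported IcsA can fail to stain

In *Shigella flexneri*, replacing either or both of the autotransporter IcsA's paired cysteines, C375 and C379, with serine abolishes immunofluorescent staining of formaldehyde-fixed, intact cells by at least one polyclonal antibody that stains wild type. Yet the passenger, the protein's exported domain, still reaches the surface and is shed, and the same antibody detects normal amounts of IcsA on Westerns. Reading a normal blot and dark cells as failed export would send you after a defect that is not there.

The likely explanation is an altered conformation that hides the epitopes, although neighbouring IcsA molecules could instead cover them by dimerizing. The mutants invade, polymerize actin and spread normally in cultured cells. Whether the passenger works while unstainable is unproven, since it could become stainable again during infection.

## Position and strain background matter

Replacing the unpaired cysteine C130 with serine leaves staining intact. The paired-cysteine mutants also stain in a ΔipaD background, where type III secretion is always active. With other proteins, other antibodies or unfixed cells, the effect is unproven, but allow for it.

## Test export without the serum's surface epitopes

By default, leave a dark mutant's export undecided until you have an independent readout.

Incubate intact mutant and wild-type cells of the same background with and without 20 µg/mL proteinase K, at 10^9 cells/mL in PBS at 37°C. Add an equal volume of SDS sample buffer and immediately heat at 100°C for 15 minutes. Blot with your serum and for a protease-sensitive periplasmic protein. Adjust digestion until wild-type passenger is digested and the periplasmic protein survives in both strains.

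If the mutant passenger is digested like wild type, treat it as exported and confirm by either method below. If it resists, call export defective only if permeabilizing the cells allows digestion and neither method below shows export.

## Confirm by shedding or a tag

If your passenger is normally shed, filter and precipitate the culture supernatant, then blot for the cleaved passenger alongside wild type. This needs no new construct.

Alternatively, insert a triple FLAG tag near the passenger's C terminus, after residue 737 in IcsA, and co-stain fixed, unpermeabilized cells with anti-FLAG and your serum, both at 1:100. Anti-FLAG stains the IcsA mutants that the serum misses. These methods establish export without explaining why the serum fails.

If the passenger is digested on intact cells and is also shed or stains through its tag, score it as exported, however dark the cells are with your serum.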